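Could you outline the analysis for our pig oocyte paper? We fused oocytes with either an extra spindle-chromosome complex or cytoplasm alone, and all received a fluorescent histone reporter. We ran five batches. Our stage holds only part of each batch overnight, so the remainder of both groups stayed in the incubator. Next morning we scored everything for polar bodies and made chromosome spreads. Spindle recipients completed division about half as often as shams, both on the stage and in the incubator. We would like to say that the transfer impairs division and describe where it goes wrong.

You can go ahead with the standard comparison against shams. Transferred oocytes can be more easily harmed by imaging than shams are, which matters when a failure has appeared only under the microscope. Your overflow dishes show a deficit of similar size in oocytes that were never filmed, so there is no need for another experiment on that point.

1. Define completed division as polar body extrusion with segregation confirmed on the spread, because extrusion can happen without segregation. Apply the same exclusions for failed fusion and unreadable spreads to both groups, and report how many you excluded.

2. Tabulate the number dividing and the total by batch and treatment. Keep the stage and incubator counts in separate columns so that readers can see their agreement.

3. Subtract the recipient proportion from the sham proportion. The approximate standard error of each such difference is the square root of p1(1−p1)/n1 + p2(1−p2)/n2, where each p is a group's proportion dividing and each n is its size.

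4. Plot the deficit for each batch and check that no single day drives it. For an overall 95% interval, take the mean of the five batch deficits plus or minus 2.78 times their standard deviation divided by the square root of five.

5. Use the movies to locate the failure. Record whether the spindles merge, whether the chromosomes align, when anaphase begins and whether any chromosomes lag. Keep oocytes that never enter anaphase in the timing plot.

6. Describe segregation errors separately, noting that they come from the selected subset of oocytes that managed to divide.

If the interval excludes zero, write that the transfer reduced completion of division relative to sham fusion. Give the endpoint counts as the evidence for that claim, and use the movies to describe the step at which the oocytes stopped.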